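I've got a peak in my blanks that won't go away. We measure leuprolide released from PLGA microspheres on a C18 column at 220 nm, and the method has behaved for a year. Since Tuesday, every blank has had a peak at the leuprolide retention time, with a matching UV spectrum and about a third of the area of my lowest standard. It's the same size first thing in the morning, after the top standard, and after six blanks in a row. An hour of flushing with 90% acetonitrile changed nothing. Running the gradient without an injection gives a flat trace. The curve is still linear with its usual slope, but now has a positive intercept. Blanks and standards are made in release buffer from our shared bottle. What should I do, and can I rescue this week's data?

Your shared release buffer is most likely contaminated with leuprolide. Carryover would rise after the top standard and fade over blanks, whereas a constant peak and a raised intercept mean the same amount is entering every injection.

Set the bottle aside, but keep it. Inject that buffer, fresh water and buffer made from scratch in clean glassware, all in new vials. If only the old buffer has the peak, replace it and remake your standards. If all three do, replace the needle wash and its reservoir, then try another water source and new batches of vials and caps.

The data are very probably recoverable, and the correction depends on which buffer each sample saw. For samples in the same contaminated buffer as the standards, use the curve with its intercept, which already accounts for the background, and don't subtract the blank as well. For samples in clean buffer, that curve reads low, so subtract the mean blank area from the standards only and refit. If the source is the injector, the curve with its intercept applies to everything.

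Where you partly replaced the medium, use the refitted curve to get actual concentrations, then subtract the leuprolide added with each top-up in your cumulative release calculation. Reassay a few retained samples against clean standards to verify this, and flag results near the lowest standard. From now on, pour off working aliquots so that no pipette enters the shared bottle.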